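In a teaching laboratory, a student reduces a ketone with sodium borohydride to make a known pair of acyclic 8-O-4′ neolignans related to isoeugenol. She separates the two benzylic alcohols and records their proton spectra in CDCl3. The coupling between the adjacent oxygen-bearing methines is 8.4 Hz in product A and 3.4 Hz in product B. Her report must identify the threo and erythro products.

**Question 1. When would this coupling be a poor guide to configuration?**

It is a poor guide for acyclic 8-O-4′ stilbene dimers dissolved in DMSO-d6. Their threo and erythro alcohols both show values close to 6 Hz, probably through averaging over conformers. Such pairs are assigned by comparing their C-7′ and C-8′ shifts and then checking the couplings in acetone-d6.

**Question 2. Does that concern apply to her samples?**

It does not. Her products are conventional phenylpropanoid neolignans, and her solvent is chloroform. These are the compounds and conditions that the usual coupling rule describes. The 5 Hz separation between her measurements also shows that the isomers remain readily distinguishable.

**Question 3. What should she conclude, and on what basis?**

She should compare each value with the customary ranges of 7–9 Hz for threo and 3–4 Hz for erythro. Product A is therefore threo, and product B is erythro. Her existing proton spectra are sufficient for these relative assignments, and she should quote the couplings and solvent in her report.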